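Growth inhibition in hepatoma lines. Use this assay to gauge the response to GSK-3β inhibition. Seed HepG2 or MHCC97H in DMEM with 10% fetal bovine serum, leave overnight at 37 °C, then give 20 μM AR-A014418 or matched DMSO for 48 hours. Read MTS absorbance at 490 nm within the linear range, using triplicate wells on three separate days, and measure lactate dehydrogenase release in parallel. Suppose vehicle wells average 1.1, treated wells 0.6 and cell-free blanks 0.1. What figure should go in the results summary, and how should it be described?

Let's start by subtracting the blank. We have 1.0 for vehicle and 0.5 for treated wells, so treatment leaves 50% of the control signal.

What could make that misleading? MTS measures reducing activity, and GSK-3β influences metabolism, so we could have less signal per cell as well as fewer cells. Metabolism alone would have to halve activity per cell to explain everything, and reduced cell accumulation over 48 hours is more plausible. Still, we should name what we measured. The parallel LDH result helps us interpret it: increased release points to membrane damage and death, while little change favours slowed growth, without excluding early apoptosis.

We might also wonder about other targets. AR-A014418 is fairly selective, but it inhibits GSK-3α too, and additional effects at 20 μM are possible. Even a large off-target contribution would leave our measured response to the compound unchanged. It would matter if we claimed that GSK-3β specifically is required for growth, which would need support from knockdown or an unrelated inhibitor.

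So we report 50% inhibition, giving each line separately with its variation across the three days. We can write: "Treatment with the GSK-3 inhibitor AR-A014418 (20 μM, 48 hours) reduced viability, measured as blank-corrected MTS signal, by 50% relative to DMSO." We put the LDH result alongside it, since the MTS figure does not mean that half the cells died.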